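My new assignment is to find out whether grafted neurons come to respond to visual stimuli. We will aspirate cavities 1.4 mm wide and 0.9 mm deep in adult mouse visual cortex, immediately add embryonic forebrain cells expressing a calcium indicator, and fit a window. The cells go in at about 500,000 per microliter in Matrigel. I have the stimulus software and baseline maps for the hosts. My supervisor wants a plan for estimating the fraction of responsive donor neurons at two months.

Visual responses require input from the host, and a graft separated from the cavity wall may receive less of it. Before thinking about imaging, I need grafts that reliably meet the surrounding cortex. Otherwise I could mistake poor contact for a limitation of the neurons.

That makes the carrier my first decision. Standard firm-gel advice, at least 3-4 mg/mL, would push me toward 50% Matrigel. Yet with dense cells in a small cavity, even 1:2 or 1:3 Matrigel to medium is prone to gaps and unpredictable graft size. I will begin at 1:4, about 2 mg/mL, which should still set.

1. I will log the stock's protein concentration and suspend the cells in the cold mix. The recipe's VEGF (20 ng/mL) and methylprednisolone will stay the same throughout, as their individual effects are unclear.
2. I will rinse each cavity until it stops bleeding, typically 5-20 minutes.
3. I will load π × 0.7² × 0.9, about 1.39 µL, keeping another 0.5 µL ready to replace absorbed fluid.
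4. I will wait 10-30 minutes for the gel before fitting the coverslip, using the full time if it is slow.
5. Before committing the imaging cohort, I will run this procedure at 1:3, 1:4 and 1:5. The ratio has only modest backing and has not behaved alike in every lab. At two weeks I will check graft area, mouse-to-mouse variation, contact with the host and uniformity of cells. Gaps around a set graft will send me toward more dilution first.
6. I will separately compare vessel density with the opposite cortex, because the smaller grafts expected at 1:5 might be better supplied.

Then I can graft the main cohort and, at two months, divide responsive donor neurons by all donor neurons recorded in each mouse. Good filling does not guarantee connections, so I will report border contact alongside that fraction.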